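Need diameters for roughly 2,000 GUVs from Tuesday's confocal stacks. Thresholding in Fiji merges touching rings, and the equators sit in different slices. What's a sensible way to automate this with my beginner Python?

I'd detect circles in every slice with a Hough transform, which copes with touching rings, then find each vesicle's equator.

Load stacks with tifffile. In scikit-image, run canny (sigma around 2), hough_circle over your expected radii, and hough_circle_peaks with a minimum centre spacing to suppress duplicates. Link centres across slices using trackpy, treating z as time. For vesicles spanning at least three slices, double the largest well-scoring radius and multiply by pixel size. Discard those cut by the border or widest in the first or last slice.

Tune on one stack with circles overlaid, and check about 30 vesicles by hand in Fiji before batching.

If many aren't round, try Cellpose slice by slice and convert each vesicle's largest area into an equivalent diameter.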